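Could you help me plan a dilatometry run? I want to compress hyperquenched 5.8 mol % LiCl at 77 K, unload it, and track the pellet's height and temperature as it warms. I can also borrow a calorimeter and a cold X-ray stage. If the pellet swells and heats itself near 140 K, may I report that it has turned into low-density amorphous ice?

Swelling and heat appear whenever such a glass sheds its densification, abruptly or continuously. Yours resembles water even in its halo shift, yet apparently just relaxes. Outcomes differ among labs, so pressure-anneal your glass and pure water identically and compare their first calorimeter scans. Look for a separate glass transition near 120 K, since a large 140 K rescan step alone settles nothing. Then follow the halo during warming. If only water has that lower transition and your halo drifts smoothly, write "probable relaxation" and drop the name low-density amorphous ice.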